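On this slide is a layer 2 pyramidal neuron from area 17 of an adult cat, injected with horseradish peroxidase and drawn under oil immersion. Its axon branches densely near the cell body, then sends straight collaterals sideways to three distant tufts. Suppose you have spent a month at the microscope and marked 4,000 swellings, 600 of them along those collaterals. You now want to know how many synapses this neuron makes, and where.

It is tempting to answer 4,000. But an axon can bulge simply because mitochondria are sitting inside it. Along the straight links, nearly half the bulges are of that kind, with no vesicles and no synapse. In the branched clusters, almost every one is a real terminal.

So keep two accounts, and multiply each count by its own synaptic fraction. The 3,400 cluster swellings, times 1, give 3,400 synapses. The 600 linking swellings, times 0.55, give 330. Do this whether or not the links look myelinated.

Your total is now 3,730, only about seven percent lower. But look at the territory between the tufts, where you would have claimed 1.8 times too many contacts. That is where the conversion earns its keep.

The linking fraction is not well pinned down, so also try 0.4 and 0.7, giving 240 to 420, and admit that the truth could lie outside. State how small a swelling you counted. To test your own material, follow swellings from both compartments through serial electron micrographs, looking for vesicles and a postsynaptic density.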